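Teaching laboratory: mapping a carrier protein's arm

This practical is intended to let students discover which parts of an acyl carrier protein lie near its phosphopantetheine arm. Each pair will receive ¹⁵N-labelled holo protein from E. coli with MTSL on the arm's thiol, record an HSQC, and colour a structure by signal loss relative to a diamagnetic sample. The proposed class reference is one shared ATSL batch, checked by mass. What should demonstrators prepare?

1. Plan for each pair to make its reference by reducing its own MTSL sample. On the related protein mACP9, ATSL splits several amide peaks in two, including those with the strongest PREs, whereas ascorbate-reduced MTSL gives single, holo-like peaks. Should the E. coli protein share that behaviour, students using ATSL would lose the most informative part of their map. The mass check offers no protection, since ATSL-loaded mACP9 appears as one correct species.

2. Record an HSQC of holo protein without the probe at the class pH and temperature. Every reference will be judged against it.

3. Label the day before, using a tenfold molar excess of MTSL for 16 hours at 20 °C. Remove unbound label, which would otherwise broaden surface signals.

4. Keep DTT and TCEP off the benches. They break the disulfide that holds the probe.

5. Have students acquire and inspect all paramagnetic spectra first, because the next step removes the effect they are measuring.

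6. Add a fivefold molar excess of ascorbic acid from a 200 mM stock to the same tube. For 500 µL of 0.4 mM protein this is 5 µL, so dilution is slight. Timetable two hours at 25 °C for the reduction.

7. Recheck the pH, as added acid can shift peaks. Use successive short spectra to confirm that missing peaks have returned and ceased to grow, since leftover radical makes PREs look too small.

8. Overlay the reduced spectrum on the one from step 2. Accept single, full-strength peaks near their starting positions, and reject doubling. Explain that passing qualifies the reference but does not show that the arm swings freely.

9. Repeat the original acquisition and divide paramagnetic by reduced heights. Low ratios mark amides that the label approaches.

Rehearse the sequence before term, then prepare one MTSL sample per pair and one probe-free holo sample for the class.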